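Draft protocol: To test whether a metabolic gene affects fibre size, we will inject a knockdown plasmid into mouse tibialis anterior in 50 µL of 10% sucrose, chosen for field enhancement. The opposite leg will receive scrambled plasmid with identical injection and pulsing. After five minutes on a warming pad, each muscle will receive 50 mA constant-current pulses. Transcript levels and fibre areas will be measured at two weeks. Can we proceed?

Comments: The obvious worry is that pulse injury alters fibre size, but the identically treated opposite leg controls for that.

Less obviously, the draft treats the state just after an intervention as though it still held minutes later. Responses can decay or even reverse as a system settles. The insecticide lotilaner, applied with a little transmitter, first increases a fly receptor's current and only afterwards inhibits it. Its mechanism is unrelated, but it shows how poorly one moment can stand for another.

Your early state is reduced conductance, which raises the voltage at a set current. Pulsing after it has passed would deliver less plasmid, and weak knockdown could make the gene seem irrelevant.

The reduction is about 40% gone after a minute, probably through inward diffusion of ions and dispersal of fluid, and expression roughly halves. By five minutes it is wholly gone. Conductance may even exceed baseline, though that is less certain. Make these changes before starting:

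1. Settle the mouse on the pad and measure baseline conductance before injecting.
2. Arm the stimulator with about twice the baseline voltage available.
3. Inject one leg and pulse immediately, then treat the other.
4. Log each delay, and verify that current divided by voltage falls below baseline.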